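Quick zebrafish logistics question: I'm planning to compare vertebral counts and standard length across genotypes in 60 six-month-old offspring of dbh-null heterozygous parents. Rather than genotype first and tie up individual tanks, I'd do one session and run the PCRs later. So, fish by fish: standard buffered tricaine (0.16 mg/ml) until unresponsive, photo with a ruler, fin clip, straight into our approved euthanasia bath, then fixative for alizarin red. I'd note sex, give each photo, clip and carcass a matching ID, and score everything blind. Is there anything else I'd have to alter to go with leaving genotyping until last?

Sixty offspring of heterozygous parents should give about 15 nulls, 30 heterozygotes and 15 wild types. Genotyping last means accepting whatever split turns up, and chance alone moves the null count by three or four fish either way. Poorer survival to six months could reduce it further. That is a risk to precision, but genotyping these same sixty first would not create any more nulls, and all of them are going to be measured anyway.

The more specific question is whether any step needs the genotype known in advance. Fish lacking dbh cannot make norepinephrine normally, so they could differ in how quickly they go under anesthesia or how well they recover. That would matter for survival fin clipping, where losing sensitive fish could distort the groups. Here each fish is anesthetized individually to an observed endpoint and goes straight to euthanasia, so recovery never comes into it. Even a fish that responded unusually strongly would still supply its photograph, clip and skeleton. A few minutes in buffered tricaine cannot change vertebral number and should have no meaningful effect on standard length.

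The order of handling also protects the measurements. Length is photographed before fixation can shrink or curl the body, and standard length excludes the caudal fin rays in any case. An ordinary fin clip leaves the vertebral column intact, and taking it before fixation keeps the DNA suitable for PCR. An adult clip provides enough material to repeat a failed reaction, so the animal's being dead by then costs little.

What remains is connecting each genotype to the right measurements, and the matching IDs on photo, clip and carcass do that. Sex is recorded, so its effect on adult length can be accounted for. Leaving the genotypes unknown during the session actually strengthens the blinding, and it spares the fish a separate anesthetic and a period of isolation.

I see nothing else to alter. Go ahead with the single session as you describe it and run the PCRs afterward.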